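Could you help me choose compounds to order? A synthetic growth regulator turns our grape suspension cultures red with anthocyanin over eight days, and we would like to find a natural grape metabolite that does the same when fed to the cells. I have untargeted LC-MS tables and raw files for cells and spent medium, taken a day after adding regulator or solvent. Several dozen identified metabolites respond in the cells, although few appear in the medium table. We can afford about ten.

Most people would order the ten that rose most in the cells. However, many responses will be unrelated to pigment, and an active metabolite can fall because cells export it. Diluted in the flask, it may never enter your medium table.

Before ordering, find a related regulator that reaches its target but leaves cultures pale. Run a small targeted experiment on cells and medium from baseline, solvent, active and inactive groups, sampling before color develops. Remove medium ingredients and changes shared with solvent, keeping both rises and falls.

Apply ANOVA and Tukey's test. Put first the metabolites for which the active regulator differs from both controls while the inactive one resembles solvent. Other differences between regulators come next, and shared responses last.

Integrate each candidate in the raw medium files by mass and retention time, with no intensity cutoff. Promote those that rise, but retain undetected ones. Feed the exact leading molecules at several doses, measuring anthocyanin and viability.

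Support for this ranking is thin and comes from animal cells, so let the feeding tests decide.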